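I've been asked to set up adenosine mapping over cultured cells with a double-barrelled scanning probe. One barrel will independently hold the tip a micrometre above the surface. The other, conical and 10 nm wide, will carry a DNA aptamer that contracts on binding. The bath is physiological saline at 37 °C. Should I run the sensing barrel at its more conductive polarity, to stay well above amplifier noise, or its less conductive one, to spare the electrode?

Anyone would wonder about surface contours leaking into the chemical map, but the height control keeps such a tiny opening far too distant for the cells to obstruct it.

I'm less sure of the assumption that binding simply multiplies the current by some factor. When a stimulus has two consequences, and only one changes sign with the direction of drive, I should expect their sum in one direction and their difference in the other. That difference could be almost nothing.

A shrinking aptamer layer crowds its charges together, making the barrel rectify more strongly: more current the easy way, less the hard way. The compact layer probably also impedes ions whichever way they travel. At the more conductive polarity, then, a gain meets a loss. I could get a beautifully quiet, featureless map and conclude that the cells release no adenosine.

I'll plan on the low-current branch, where the charge and permeability effects should both lower the current. That normally means about +0.5 V, inner electrode against bath. The evidence comes from only one pipette design, though, so for this probe it remains a suspicion. Before scanning, I'll take full sweeps in blank and in each adenosine standard, identify the branches, and compare their fractional changes. If the low branch drops with concentration, and a scrambled-sequence probe stays level, I'll calibrate and map at that bias.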